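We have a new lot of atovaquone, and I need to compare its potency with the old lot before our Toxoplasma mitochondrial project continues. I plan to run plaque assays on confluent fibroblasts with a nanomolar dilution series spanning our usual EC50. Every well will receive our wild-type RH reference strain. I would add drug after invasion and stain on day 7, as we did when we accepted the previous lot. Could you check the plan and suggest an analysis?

Your day-7 endpoint is appropriate. Longer incubation matters when you compare survival between strains and one, such as a mitochondrial DNA repair mutant, may persist under drug without making plaques on time. You are using a single wild-type strain to see whether two lots inhibit plaque formation equally, so there is no strain difference for the endpoint to hide.

Prepare both dilution series on the same day with equal solvent concentrations. Infect replicate wells from one parasite suspension at your usual countable inoculum. After 4–5 hours, replace the medium with drug or solvent, and leave the plates undisturbed.

On day 7, fix everything with methanol, stain with crystal violet, and count using the same criteria for both lots. Express each count as 100 × treated plaques / solvent plaques, then fit a concentration-response curve for each lot.

Repeat with independent dilutions, and accept the new lot if the ratio of the two EC50 values falls within your normal assay variation. Record the result as inhibition of plaque formation at seven days.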